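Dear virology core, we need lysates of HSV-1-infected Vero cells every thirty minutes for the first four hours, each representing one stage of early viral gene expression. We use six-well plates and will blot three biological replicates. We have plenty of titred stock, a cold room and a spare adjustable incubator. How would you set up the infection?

A pooled sample represents one stage only if its members are in step when you collect it. The natural approach is to start them together, but that removes only differences in starting time. Differences in pace acquired along the way survive.

For HSV-1, the customary start is cold binding at MOI 5, followed by warming to 37°C. Reporter onset then spreads over about three hours, so your lysates would mix stages and make sharp transitions seem gradual. Much of this variation probably originates in the nucleus, since it largely persists when nuclear entry is confined to a couple of minutes.

We would therefore put the effort into temperature and dose, because stricter entry is unlikely to synchronize expression. Bind at about MOI 20 for an hour at 4°C, rocking every 15 minutes, and wash once with cold PBS. A quarter of that dose infects nearly everything, but the extra virus tightens the leading edge of onset. Then shift rapidly to 39°C, which gives the largest benefit, and call that time zero. Rehearse the warming in a dummy well, and use a separate plate per harvest so that the others never cool. The evidence comes mainly from a heat-responsive reporter, so check a native gene against a 37°C series, and collect time-matched mocks at 39°C.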